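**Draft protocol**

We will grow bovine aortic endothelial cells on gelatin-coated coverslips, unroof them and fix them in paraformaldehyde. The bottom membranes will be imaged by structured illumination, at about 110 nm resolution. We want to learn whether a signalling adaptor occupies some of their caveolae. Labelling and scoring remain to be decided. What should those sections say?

**Comments**

Your smallest resolvable region is about as wide as the object you care about. When a measurement takes in bordering material, that material is attributed to the object. Bacteria in a lymph node's capsule are likewise counted as having entered its immune tissue when the whole node is ground up and cultured.

In fibroblasts, the bordering structures are often clathrin coats, whose proteins can look caveolar even by STED. I suspect the same in your cells, especially at coarser resolution, so you could wrongly assign the adaptor to caveolae. Randomization and uniform membrane controls wouldn't exclude this. Nor would an overlap near 20%, which fits either location in fibroblasts. To check:

1. Label the adaptor, caveolin1 and clathrin in three colours on one coverslip.
2. Score every caveola separately for adaptor signal and distance from clathrin.
3. Compare caveolae within and beyond about 160 nm of a clathrin edge. Vary this cutoff, which is unvalidated.
4. Claim association only if signal persists away from clathrin, exceeding chance and a parallel sample labelled for clathrin-associated dynamin2.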